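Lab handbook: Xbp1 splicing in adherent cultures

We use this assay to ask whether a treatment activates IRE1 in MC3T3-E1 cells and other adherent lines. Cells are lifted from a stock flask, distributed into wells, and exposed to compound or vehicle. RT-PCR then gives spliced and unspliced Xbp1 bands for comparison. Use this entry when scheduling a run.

Seed at least 24 hours before treating cells or collecting an unstressed baseline.

1. Plate a day ahead, sparsely enough to stay subconfluent. Passaging alone causes substantial splicing in MC3T3-E1 cells, peaking around 6 hours and returning to baseline by 24.
2. Wait even if cells look attached or were lifted with EDTA alone. The response tracks spreading and occurs without trypsin.
3. Harvest vehicle and treated wells together after recovery. Same-day vehicle wells reveal the background but cannot remove it.
4. Check other lines with an untreated time course, because not all respond this way.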